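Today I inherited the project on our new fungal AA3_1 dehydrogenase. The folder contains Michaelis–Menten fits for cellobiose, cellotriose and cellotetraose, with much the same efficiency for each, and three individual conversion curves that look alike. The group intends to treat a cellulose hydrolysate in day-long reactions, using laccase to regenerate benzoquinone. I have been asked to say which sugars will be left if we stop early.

Fits like these come from offering one sugar at a time for a few minutes, often at a different acceptor concentration from the real process. The conversion curves ran longer, but still involved no competition. I could assume that rates divide according to kcat/KM times concentration, yet longer chains can take more than that share. The support for this is one enzyme and chains of two to four residues, with no established cause, so I cannot borrow a correction factor. Above all, I need to watch each chain length in a mixture.

First, I will prepare the individual sugars and an equimolar mixture in triplicate, using 5 mM of each sugar and 0.2 mM benzoquinone in 10 mM ammonium acetate.

Second, I will add about 1 mU of dehydrogenase per micromole of reducing ends and three times that activity of laccase. The mixture therefore gets triple amounts of both.

Third, I will sample at 1, 3, 7 and 24 hours, shifting the times after a pilot. Fully converted samples cannot reveal an order.

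Fourth, I will quantify all sugars and acids by hydrophilic interaction chromatography with evaporative light scattering detection, giving each its own quadratic calibration. I can make acid standards by complete oxidation with an oligosaccharide oxidase plus catalase.

For quick screening, I could use negative-mode electrospray with ammonium chloride, where each deprotonated acid lies 20 m/z below its sugar's chloride adduct. Peak heights give product/(product + substrate), but this can substantially overestimate intermediate conversions, so it needs calibrating against chromatography.

Fifth, I will verify that sugar plus acid is conserved at each length, since hydrolase contamination could imitate a long-chain preference.

Finally, I will turn fractional conversions into selectivities, ln(1 − fA)/ln(1 − fB), and compare them with the efficiency ratios, allowing for error in both. Simple competition gives a constant value, so drift would prompt me to test added acids.

For now, I will tell the group that the efficiencies are similar, but the leftovers could still be rich in cellobiose.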